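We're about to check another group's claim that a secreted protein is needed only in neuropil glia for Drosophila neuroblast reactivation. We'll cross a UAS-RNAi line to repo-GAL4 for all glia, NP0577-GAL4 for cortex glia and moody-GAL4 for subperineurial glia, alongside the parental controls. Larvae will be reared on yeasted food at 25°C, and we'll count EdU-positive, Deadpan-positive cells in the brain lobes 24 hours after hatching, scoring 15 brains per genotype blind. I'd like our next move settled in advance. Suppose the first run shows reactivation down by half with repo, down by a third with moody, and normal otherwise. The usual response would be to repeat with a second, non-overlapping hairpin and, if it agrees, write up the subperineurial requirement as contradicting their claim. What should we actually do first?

The repo result fits their claim, since repo includes neuropil glia. The whole contradiction therefore rests on moody, and I need to ask what else could give that reduction of a third.

Chance or genetic background is possible, but blind scoring of 15 brains and normal parental controls make these weaker explanations, assuming the difference is clear against the scatter. An off-target effect is a real possibility, and a second hairpin addresses it. Yet that hairpin would use the same driver. If moody-GAL4 also acts in neuropil glia, both hairpins could agree perfectly while the other group is entirely right.

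Can I dismiss that from the design? Calling moody a subperineurial driver describes its best-known pattern, and nothing here verifies that pattern in this stock through embryogenesis and the first larval day. RNAi triggered earlier can persist, so even transient expression in neuropil glia or their precursors could matter at 24 hours. The normal cortex result shows that the hairpin isn't harmful with every glial driver, but says nothing about where moody acts. Nor do the effect sizes help: a third against a half could reflect either a contribution from a second glial type or partial knockdown in the one they named.

A real subperineurial requirement is plausible, because these glia relay nutritional signals to neuroblasts. So I have no grounds to predict that the driver is leaky. Still, this is the alternative that the usual repeat cannot expose, and it takes only a reporter cross and some staining to examine. If neuropil glia are labelled, the moody phenotype can't contradict the claim until that expression is excluded. If they are clean, the second hairpin becomes worth running as a test of the contradiction.

I'm fairly confident about the order. First cross this moody-GAL4 stock to a reporter of both current and past expression, such as G-TRACE, and examine brains at hatching and 24 hours under the same rearing conditions, identifying neuropil glia by Repo staining and their position against a neuropil counterstain.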